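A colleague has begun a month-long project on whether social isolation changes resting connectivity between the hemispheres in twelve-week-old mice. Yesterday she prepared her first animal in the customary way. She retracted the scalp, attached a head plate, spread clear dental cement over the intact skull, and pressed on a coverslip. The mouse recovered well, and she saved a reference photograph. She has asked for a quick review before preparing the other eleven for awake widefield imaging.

Clear cement is the standard choice, but it sets whether or not the layer is flawless, and drying marks can emerge afterward. Cyanoacrylate shares this weakness. Every resulting blind spot also costs her the correlation with the opposite hemisphere.

I recommend NOA61 optical adhesive, which remains workable until UV exposure. After gluing the plate to dry bone, she should wait ten minutes, add a small central drop, lower the coverslip, and top up from the sides. She should then chase out all bubbles under the microscope, since that opportunity is the reason to switch. With the eyes shielded, she can cure for two to five minutes at 310–330 nm, having tried the lamp on a spare drop. The glass should be capped before she cements the perimeter.

She needs no clearing agent. Urea with detergent tends to turn cloudy within weeks, and EDTA does not noticeably reveal more vessels.

Reports are mixed, and some groups get months from cement. She should therefore measure the obscured fraction weekly in every window, including yesterday's, and discard affected pixels together with their mirror partners.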